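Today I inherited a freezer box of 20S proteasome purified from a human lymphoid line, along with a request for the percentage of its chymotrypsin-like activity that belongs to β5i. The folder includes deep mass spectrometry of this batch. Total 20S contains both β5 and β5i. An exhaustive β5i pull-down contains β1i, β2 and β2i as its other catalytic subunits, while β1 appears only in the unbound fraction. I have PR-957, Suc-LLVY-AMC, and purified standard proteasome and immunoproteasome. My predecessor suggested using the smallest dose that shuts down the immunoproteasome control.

Before I adopt that dose, I should ask whether any β5i in this batch is harder to inhibit than my control. That happens with the single intermediate, β1–β2–β5i, which can occur in tissues such as liver and small bowel. The evidence is limited, but it seems to need more PR-957 than the other β5i forms. If it were here, a minimal dose would leave some of it working, and I would wrongly count that activity as β5.

The pull-down settles the question. A single intermediate would have brought β1 down with β5i, yet all the β1 stayed behind. My β5i particles carry β1i, so they are immunoproteasomes or double intermediates, and a dose set on immunoproteasome covers both. I will follow my predecessor's suggestion.

1. I will dilute the sample and both controls to the same 20S concentration and give them identical pre-incubations.
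2. I will titrate PR-957 from about 10 nM to 10 µM, keeping the solvent constant and including vehicle wells and substrate blanks.
3. After adding Suc-LLVY-AMC, I will take the linear part of each trace and work out I = 1 − treated rate/vehicle rate.
4. I will pick the lowest concentration that fully blocks immunoproteasome and confirm that standard proteasome is spared. Going higher would only risk inhibiting β5.
5. At that concentration, I will calculate f = (I_sample − I_standard)/(I_immunoproteasome − I_standard), assuming that the activities add.
6. I will repeat the assay with fresh dilutions and report the mean and spread as a percentage of activity, since the assay does not count particles.

There is no reason to purify a single intermediate reference or to call my answer a lower bound. I can attribute the resistant proteasome activity to β5, and I will attach the pull-down record so that the basis for the calibration is clear.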